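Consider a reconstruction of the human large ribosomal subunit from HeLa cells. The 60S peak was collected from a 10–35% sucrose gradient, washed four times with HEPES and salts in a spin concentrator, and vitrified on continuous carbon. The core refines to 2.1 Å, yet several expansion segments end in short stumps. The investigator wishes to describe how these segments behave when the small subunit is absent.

First establish whether the preparation damaged them. Removing sucrose improves contrast, but free subunits can then aggregate and lose peripheral order, even on carbon and with a superb core. Prepare them again, keeping about 12% sucrose during concentration, and dilute tenfold to about 1.2% just before plunging. Compare old and new maps from equal particle numbers, both filtered to about 6 Å. Density that returns points to preparation damage, although expansion segments retain some real mobility. These amounts rest on limited evidence, so screen neighbouring concentrations for aggregation and contrast.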